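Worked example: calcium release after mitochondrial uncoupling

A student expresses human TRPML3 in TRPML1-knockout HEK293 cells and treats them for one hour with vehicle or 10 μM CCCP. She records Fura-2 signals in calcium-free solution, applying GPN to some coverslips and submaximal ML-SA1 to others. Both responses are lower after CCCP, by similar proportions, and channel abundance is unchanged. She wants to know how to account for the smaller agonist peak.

The simplest explanation is that less calcium is available for release.

Store size can be a poor guide when cells carry mammalian TRPML1, whether native or overexpressed. Sustained oxidation makes that channel open more readily, so it can lower the GPN signal through leakage while raising the ML-SA1 peak. These cells, however, lack TRPML1. Their agonist response comes from TRPML3, which oxidants do not sensitize, so there is no reason to expect such a gain in gating.

The ordinary analysis therefore applies. The student subtracts each baseline and divides the treated peak by the vehicle peak for each compound. Release rate varies roughly as the product of channel number, open probability and driving force. With the first two steady, a lower driving force gives a lower response, and similar declines in both probes fit that account. She need not propose channel inhibition.

She should report a reduced agonist response consistent with a smaller releasable store. The recordings do not establish why the store shrank, and GPN is only an approximate gauge because it can also release ER calcium.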